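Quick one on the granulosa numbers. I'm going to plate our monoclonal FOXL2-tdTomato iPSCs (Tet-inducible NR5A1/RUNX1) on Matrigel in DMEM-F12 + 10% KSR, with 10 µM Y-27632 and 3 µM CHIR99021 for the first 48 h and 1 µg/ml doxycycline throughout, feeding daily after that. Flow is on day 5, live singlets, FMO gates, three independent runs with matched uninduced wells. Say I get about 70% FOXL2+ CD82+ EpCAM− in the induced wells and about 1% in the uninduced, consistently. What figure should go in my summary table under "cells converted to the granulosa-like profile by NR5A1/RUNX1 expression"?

Let's follow one cell. We plate it, Y-27632 helps it survive, and CHIR nudges it towards mesoderm. Its uninduced twin gets the same treatment, but only ours sees doxycycline, makes NR5A1 and RUNX1 within hours, and turns on FOXL2 over the following days. The twins reach just 1%, so medium and leaky expression achieve little alone. Could doxycycline itself be responsible? It can stress mitochondria, but at 1 µg/ml it is very unlikely to impose this three-marker profile.

On day 5 we detach our cell and leave it in a tube for perhaps an hour. Protease could trim its EpCAM, but that wouldn't create tdTomato or CD82, and the wait is too short for its identity to change appreciably. We are measuring essentially the state it had in the well.

Along the way, it may have divided while its neighbours died. That would matter if we claimed a fraction of the cells originally plated, so we should name our denominator.

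We can enter about 69%, from 70% minus 1%, labelled as the background-subtracted share of live day-5 singlets that are FOXL2+ CD82+ EpCAM−. Alongside it, we give both raw values and note that induction followed the 48-hour CHIR protocol with doxycycline throughout.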